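A marker is declared specific after comparison with a limited set of cells, and a different tissue or species may contain exceptions. CD14, for example, serves to remove monocytes from analyses of blood. In human liver, some highly active CD8 T cells also display it, so the same exclusion understates both T cell numbers and function.

Similarly, smooth muscle actin identifies activated fibroblasts in damaged mammalian hearts. When an inhibitor prevents a surgically injured zebrafish heart from regenerating, cells containing this protein accumulate, but lack a fibroblast reporter. In each case, only an independent identifier exposes the mistaken assignment.

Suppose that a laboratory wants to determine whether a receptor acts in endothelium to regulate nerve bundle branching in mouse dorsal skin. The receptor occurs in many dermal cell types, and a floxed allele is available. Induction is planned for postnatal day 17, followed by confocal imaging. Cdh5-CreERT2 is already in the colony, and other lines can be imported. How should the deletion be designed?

Choosing a driver hands the definition of a cell type to one gene, and every cell sharing that gene's activity is liable to deletion. Cdh5 corresponds to CD14 or actin, and the exception in skin is the perineurium surrounding nerves. Its effects would be scored as vascular. Unlike a counting error, this cannot be repaired by a second stain, because both populations have already been altered.

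Perineurial cells express VE-cadherin and are recombined by Cdh5-CreERT2, and receptor loss in them can change branching. That line alone can therefore implicate only Cdh5-expressing cells. Map each candidate driver with a sensitive reporter under the intended tamoxifen regimen, looking in single optical planes for labelled, CD31-negative sheaths around neurofilament-positive bundles. Base the endothelial test on a line that leaves them unlabelled. Test the alternative with Krt19-CreERT, comparing branch points per labelled nerve with stage-matched reporter controls, and treat a negative result as inconclusive because its deletion is sparse.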